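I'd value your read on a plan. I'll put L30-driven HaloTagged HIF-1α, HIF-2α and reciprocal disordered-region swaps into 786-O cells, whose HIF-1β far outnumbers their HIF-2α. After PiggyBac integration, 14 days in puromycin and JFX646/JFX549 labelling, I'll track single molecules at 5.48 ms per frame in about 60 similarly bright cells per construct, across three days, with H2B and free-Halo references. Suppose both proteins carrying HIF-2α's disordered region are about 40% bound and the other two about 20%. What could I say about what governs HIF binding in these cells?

The comparison rests on the four proteins differing in their domains while sharing everything else that sets a bound fraction. The first possible difference is dose. HIF-α needs HIF-1β to bind DNA, so excess transgene product could remain unpartnered and dilute the bound population. To produce 20% against 40%, roughly half of the otherwise competent protein would have to be left without a partner or site, specifically for the two constructs carrying HIF-1α's disordered region. Here HIF-1β is in large excess over endogenous HIF-2α, L30 is a modest promoter, and similar brightness with the same tag and labelling means similar abundance. Saturation is therefore an unlikely explanation. The lack of functional VHL in 786-O also removes the main route by which the swapped regions would confer different stabilities.

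The second question is whether tracking errors cancel. Fast molecules leave the focal plane sooner than bound ones, so a region that changes free diffusion could shift the apparent bound fraction. However, these proteins are similar in size, 5.48 ms frames should separate their diffusion well from chromatin-like motion, and H2B and free Halo mark the two extremes. With the usual defocalisation correction, the residual bias is roughly a few percentage points, well short of twenty.

The result would support the conclusion that the disordered region governs the difference in chromatin binding between these isoforms in 786-O cells. The swaps show both directions: HIF-2α's region raises HIF-1α to about 40%, and HIF-1α's region lowers HIF-2α to about 20%, regardless of which DNA-binding and dimerisation domains are attached. Those domains may still be required for binding, since every construct has them. The bound fraction alone would not reveal which loci are occupied, which partners mediate the effect, or whether binding is more frequent or longer lived.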